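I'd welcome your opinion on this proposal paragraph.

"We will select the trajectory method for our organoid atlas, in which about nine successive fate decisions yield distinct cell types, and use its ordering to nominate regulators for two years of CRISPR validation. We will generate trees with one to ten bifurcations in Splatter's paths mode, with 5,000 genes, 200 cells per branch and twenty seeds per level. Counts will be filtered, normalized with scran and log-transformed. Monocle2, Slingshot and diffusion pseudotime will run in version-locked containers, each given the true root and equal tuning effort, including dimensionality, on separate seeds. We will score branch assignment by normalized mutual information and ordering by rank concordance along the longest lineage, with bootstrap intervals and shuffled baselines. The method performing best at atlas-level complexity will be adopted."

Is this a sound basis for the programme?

Consider what happens to a simulated cell as it passes through nine decisions. In an organoid, it would generally retain much of each earlier commitment while adding new changes, so descendants would carry a record of their ancestry. The benchmark is informative only if its deep branches behave similarly.

Splatter's paths mode may not provide this. A daughter path starts where its parent ends, but its endpoint can be set by fresh expression factors applied to the shared baseline means. The cell then sheds its parent's programme while acquiring another. Successive endpoints remain about equally far from the root, and the intervening paths bend back toward it. With one bifurcation this matters little, but with nine, supposedly distant branches crowd into the same region. The labels describe a deep tree while the counts describe something folded, and the winner may be whichever method best tolerates that artefact. More seeds and shuffled baselines would not expose the problem.

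Other concerns are weaker. Supplying the true root is fair because every method receives it, and organoid progenitors are usually identifiable. Tuning dimensionality on separate seeds avoids both leakage and an arbitrarily cramped embedding. Two hundred cells per branch keeps sampling density steady as complexity grows. Scoring only the longest lineage omits side branches, although branch assignment partly covers them. Normalization with scran is reasonable, but it cannot restore ancestry missing from the counts.

I would not yet base two years of validation on this paragraph. I am fairly confident of the folding risk, although it depends on the installed implementation. Before benchmarking, inspect the noise-free means to check that branch-specific changes persist in descendants and that expression distance tracks distance along the tree through nine successive decisions. If that fails, generate trees by multiplying each branch's factors onto its parent's endpoint, or use a simulator with inherited changes, and confirm the same property before running the comparison as written.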